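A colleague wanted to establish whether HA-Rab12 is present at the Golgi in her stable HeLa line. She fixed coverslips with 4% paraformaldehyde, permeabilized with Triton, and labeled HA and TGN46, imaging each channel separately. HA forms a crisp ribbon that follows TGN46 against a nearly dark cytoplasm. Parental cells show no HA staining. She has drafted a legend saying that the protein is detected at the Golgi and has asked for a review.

Direct fixation retains soluble protein, which can make it misleading for Rabs. When Rab12 is overexpressed with a tag on either terminus, cytosolic fluorescence can bury the Golgi. One then treats unfixed cells with 40 µg/mL digitonin for 5 minutes on ice and rinses away the cytosol before fixing. That remedy has a mixed record across laboratories and should be checked beside unextracted cells.

Here, though, the cytoplasm is nearly dark and the ribbon is already distinct. There is no haze to clear, and extraction could damage the organelle or remove loosely attached protein. Her preparation is appropriate, and the parental control supports the specificity of the staining.

She should finish the figure as planned. She needs to confirm the pattern in independent preparations, avoid saturated pixels, and show the separate channels and merge alongside parental cells at identical settings. The legend can stand, since it claims neither an exclusive location nor a particular membrane-bound fraction.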